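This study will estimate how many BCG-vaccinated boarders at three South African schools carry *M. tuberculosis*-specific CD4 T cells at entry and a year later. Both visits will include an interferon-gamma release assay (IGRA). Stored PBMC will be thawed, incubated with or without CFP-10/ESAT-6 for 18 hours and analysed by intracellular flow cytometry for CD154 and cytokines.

Events in a stimulated well combine background activity with any peptide response, and the control well estimates the former. For CD154, a remainder is left in most South African adolescents who are still awaiting IGRA conversion, for reasons that are unresolved. Conversion significantly boosts IFN-γ, TNF and IL-2, but not that remainder.

The endpoint will therefore be CD4 cells positive for any of these cytokines. Paired counts will enter the Bayesian mixture model MIMOSA. Responders must satisfy two conditions: a false discovery rate not exceeding 0.01, and a stimulated frequency of three or more times the control. We anticipate missing around a third of newly converted boarders and a tenth of those who stay IGRA-positive.

Experience with CD154 is mixed across laboratories. We will therefore apply both subtraction alone and the two conditions to CD154 and to cytokines, and compare boarders by IGRA status. CD154 will qualify only under a scoring that discriminates between them. Pending that, isolated CD154 responses will appear separately as unverified in specificity, and both visits' estimates will use cytokine responders.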